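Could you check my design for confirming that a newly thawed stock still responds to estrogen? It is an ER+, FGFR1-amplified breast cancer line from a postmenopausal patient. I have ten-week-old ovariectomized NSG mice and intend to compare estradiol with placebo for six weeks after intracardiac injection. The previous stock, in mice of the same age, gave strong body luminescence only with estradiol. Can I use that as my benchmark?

Yes. Such a benchmark becomes unreliable when it is carried from young mice into animals older than a year, which can support systemic metastases with neither ovaries nor supplements. That concerns the age of the mouse, and yours match the original young recipients.

Randomize them to estradiol or placebo, keep the previous cell dose, and size the groups using your earlier variability. Image weekly under your established welfare limits, comparing body signal separately from head signal, since some brain lesions can arise on placebo. Much stronger body growth with estradiol would confirm the expected response.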